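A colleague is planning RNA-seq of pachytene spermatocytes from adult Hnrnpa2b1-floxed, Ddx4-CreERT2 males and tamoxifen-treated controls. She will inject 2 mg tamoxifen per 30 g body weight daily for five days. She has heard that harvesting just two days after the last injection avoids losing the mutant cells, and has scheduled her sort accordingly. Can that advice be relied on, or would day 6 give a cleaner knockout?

Spermatocytes that lose hnRNPA2B1 die by apoptosis, mostly in late pachytene, so depleted cells are available only briefly. By day 4 she would have about a quarter of the normal late pachytene population, and by day 6 next to none. A day 6 pachytene pool would also be mainly protein-positive, perhaps because deficient cells stop in zygotene while undeleted ones carry on. Her libraries would represent few deficient cells, however convincing a whole-testis blot looked.

For this line, age and regimen, the advice is sound. Most spermatocytes have lost the protein on day 2, and late pachytene numbers are still close to those of controls. Going earlier does not help, as depletion is poor on the day dosing ends.

She should not expect a pure or undisturbed population, however. Some cells retain the protein on day 2, apoptosis has started, and diplotene cells are slightly reduced. I recommend that she keep her date, stain part of each preparation for hnRNPA2B1, SYCP3 and H1t, and sequence the knockout samples in which most pachytene cells are confirmed negative.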